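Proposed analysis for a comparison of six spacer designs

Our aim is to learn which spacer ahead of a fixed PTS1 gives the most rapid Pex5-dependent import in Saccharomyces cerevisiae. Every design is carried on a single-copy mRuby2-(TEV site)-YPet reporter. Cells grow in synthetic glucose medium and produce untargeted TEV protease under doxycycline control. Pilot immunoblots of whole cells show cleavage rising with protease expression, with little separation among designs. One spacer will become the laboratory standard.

Rank the spacers by imaging how much mRuby2 reaches peroxisomes. This fragment has no targeting signal of its own, so cytosolic red marks reporter cut before import, and peroxisomal red marks reporter imported first.

Band ratios will not decide the ranking. Peroxisomes take up folded proteins together with whatever binds them, and TEV probably gains entry on its substrate. Cleavage inside would be scored as failed import, allowing designs about tenfold apart in import before cleavage to appear tied. Lysis controls and import mutants cannot eliminate this possibility.

**Conditions.** Reporter expression and growth conditions will be uniform. Protease will cover approximately two orders of magnitude, alongside strains lacking it. All designs will be compared at the same level, chosen so that diffuse and punctate red signals can both be quantified.

**Image acceptance.** Confocal images must show punctate YPet at every level and punctate mRuby2 when protease is absent. Passing these checks establishes targeting but does not establish speed.

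**Calculation.** Peroxisomes will be segmented in the YPet channel. Following background correction, B will equal mean peroxisomal mRuby2 intensity divided by mean cytosolic intensity. The fraction imported ahead of cleavage will be f = Bv/(Bv + 1 − v), with the peroxisomal fraction of cell volume set to the literature estimate v = 0.0085. Higher f will rank higher. Values will be labeled approximate, given the organelles' variable volume and their size near the optical limit.

**Validation.** Direct evidence for protease co-import is lacking, so a protease-free assay will test the order. Each design will be fused to VioE in cells with cytosolic VioA and VioB. Prodeoxyviolacein will be measured at several VioE expression levels and normalized to matched pex5Δ strains, with lower pigment indicating tighter sequestration. Any substitute enzyme must have a poorly permeating substrate, since molecules of several hundred daltons can enter readily.

**Adoption.** The leading spacer will be confirmed on our working cargo proteins, because residues upstream of the signal influence import.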